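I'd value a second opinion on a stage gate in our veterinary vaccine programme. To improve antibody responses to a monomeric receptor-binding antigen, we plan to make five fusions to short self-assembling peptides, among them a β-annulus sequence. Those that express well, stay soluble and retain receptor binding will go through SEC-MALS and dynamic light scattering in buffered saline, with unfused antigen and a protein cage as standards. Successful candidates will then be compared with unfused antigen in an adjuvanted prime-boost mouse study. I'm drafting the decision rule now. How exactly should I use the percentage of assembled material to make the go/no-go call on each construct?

A cutoff on percentage assembled makes sense for a stable protein cage, where the particle measured in buffer is essentially the particle injected. Misfolding and poor solubility are already screened here, and the standards should show that the instruments distinguish monomer from cage. What concerns me is whether short peptide fusions have a fixed assembled fraction at all.

Their association can be weak and reversible, and β-annulus assembly depends on concentration. SEC dilutes the sample and separates particles from the monomer sustaining them, so assemblies may dissociate during the run. Large ones may also be lost on the filter or column. The stable cage would reveal neither behaviour. DLS avoids the column, but its signal is so dominated by large species that it cannot supply a dependable mass percentage.

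Then the antigen is mixed with adjuvant. Adsorption to a mineral surface or confinement in an emulsion could concentrate it and favour association, or disrupt existing particles. A fusion that looks monomeric in saline might therefore be multivalent at the injection site. A small assembled fraction could also contribute disproportionately to the response, or the peptide could improve retention or add T cell help. I can't predict that any particular fusion will work, but I am fairly confident this measurement could reject a useful one. With only five candidates, a cutoff saves few mouse groups in return for that risk.

I would set no minimum percentage. My rule would read: "Advance every construct that meets the expression, solubility and receptor-binding criteria, including those with no detectable assembly. Record SEC-MALS and DLS results, with sample concentrations, as characterisation only." The go/no-go call should then rest on a prespecified improvement in functional antibody titre over unfused antigen, at the same molar antigen dose and in the same adjuvant.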